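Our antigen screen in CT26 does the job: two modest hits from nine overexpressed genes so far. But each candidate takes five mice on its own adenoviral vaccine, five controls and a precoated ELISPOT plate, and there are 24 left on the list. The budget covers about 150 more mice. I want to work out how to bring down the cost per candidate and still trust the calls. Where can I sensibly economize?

Economize on controls first. One group of five control-vector mice can serve a whole batch, since each spleen can be tested against every candidate's peptides. Three batches of eight candidates, at four mice per vaccine plus five controls, take 111 mice. That leaves 39 to retest the best five or six in fresh groups of five with shared controls.

Fill plates with several candidates, using duplicate wells and controls on each plate. Coating your own is usually cheaper, once you've checked it against an existing hit.

Keep spleens separate, fix your hit threshold beforehand, and send borderline candidates to the retest. I wouldn't mix vaccines or go below four mice, because modest hits like yours are the first to disappear.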